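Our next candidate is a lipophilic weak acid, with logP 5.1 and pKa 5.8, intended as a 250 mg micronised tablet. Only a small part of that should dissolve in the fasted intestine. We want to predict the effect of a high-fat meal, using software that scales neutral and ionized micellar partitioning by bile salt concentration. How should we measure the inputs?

Notice that your software tracks how much solubilising material there is, but not what it is made of. Whenever a model does that, the makeup of the calibration mixture is built into its answers, however different the real mixture may be.

If you default to standard FaSSIF and FeSSIF, you will be simulating an intestine free of fatty acids. Should these hinder your drug's uptake into micelles, predicted fasting exposure will be too generous and the meal's effect may look too small.

Lipophilic zwitterions provide the warning, though on slender evidence: oleic acid can reduce fasted solubility roughly twofold and swing fed solubility either way with pH. Changed micelle charge is an unproven explanation, and your acid may behave differently.

To find out, measure matched media with and without oleic acid and cholesterol. Use 0.53 and 0.027 mg/mL in fasted medium at pH 6.5, and 6.5 and 0.72 mg/mL in fed medium at pH 5, 6.5 and 7. Record final pH, and choose dilutions that accommodate fivefold changes in either direction. Fit the standard and supplemented pairs individually, and carry both into the simulation.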